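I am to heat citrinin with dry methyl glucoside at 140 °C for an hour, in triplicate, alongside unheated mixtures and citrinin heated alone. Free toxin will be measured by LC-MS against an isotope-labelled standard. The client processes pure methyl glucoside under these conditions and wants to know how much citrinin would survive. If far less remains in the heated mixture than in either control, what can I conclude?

This resembles experiments in which a convenient compound represents another material, and may answer wrongly on its behalf. Used as a model of starch, methyl glucoside consumes citrinin, for unknown reasons, with hardly any identifiable conjugates. A binding study therefore needs real starch, α-amylase and a search for products lacking water and CO₂, such as m/z 369.154.

But that error requires a substitution, or a leap from loss to binding. My client's material is the glucoside itself, and survival is measured directly. I can conclude that it increases citrinin loss on heating. I will run the plan unchanged and report the percentage remaining.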